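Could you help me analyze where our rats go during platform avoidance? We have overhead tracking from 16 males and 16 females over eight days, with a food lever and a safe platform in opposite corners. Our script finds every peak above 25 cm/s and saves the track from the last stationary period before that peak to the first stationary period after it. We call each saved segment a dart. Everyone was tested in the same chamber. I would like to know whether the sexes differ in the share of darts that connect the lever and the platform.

The usual approach is to label each dart by the zones it visits between onset and offset. That goes wrong when onset and offset are crossings of a high speed threshold. The slow departure and arrival are cut off, so a trip between goals can look like activity at one goal. Such bouts need relabeling with about a second of track added on each side.

Your script, however, saves each movement from rest to rest. The origin and destination are already included, and extra time could pull in a separate movement. Label the segments as they stand.

1. Make sure each segment appears once, even if it contains several speed peaks. Calculate counts, durations and peak speeds from these segments.
2. Draw the lever and platform zones, using the same boundaries and tracked body point for every rat.
3. Label each dart as platform-only, lever-only, both or neither. A single-zone dart may also cross neutral floor.
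4. Plot a sample of tracks over the zones and compare them with the video to catch tracking errors.
5. Fit a multilevel multinomial model: log[P(category)/P(neither)] = sex × day + rat-specific intercept and day slope. This accounts for each rat contributing many darts.
6. Calculate the predicted probability of each category by sex and day, and report the sex difference in “both” with its uncertainty interval. Raw coefficients can mislead if “neither” is rare in one sex.
7. If you want to describe movement toward safety, split the “both” darts by the order of zone visits, because the label alone has no direction.

The difference in step 6 answers your question directly.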